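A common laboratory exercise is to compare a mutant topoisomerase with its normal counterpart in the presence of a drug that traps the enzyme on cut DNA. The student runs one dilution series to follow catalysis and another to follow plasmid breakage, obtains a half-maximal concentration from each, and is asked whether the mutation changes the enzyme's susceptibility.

Compare the heights of the cleavage curves before answering. A resistant mutant may show normal catalytic inhibition and reach half-maximal cleavage at a lower dose, because its maximum has collapsed. Half of very little is still very little.

Using equally active enzymes at matched concentrations, measure cleaved DNA as a percentage of input at saturating drug. Subtract each enzyme's drug-free value, then divide the mutant's result by the normal enzyme's. A ratio far below one supports resistance. "Sensitive" requires a ratio near one and preserved potency. Midpoints alone leave the question open.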